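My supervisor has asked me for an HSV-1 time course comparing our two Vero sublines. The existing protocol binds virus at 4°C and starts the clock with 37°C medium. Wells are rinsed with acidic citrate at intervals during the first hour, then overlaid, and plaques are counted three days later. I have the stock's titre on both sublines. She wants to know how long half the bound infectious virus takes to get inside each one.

Cold binding followed by warming to 37°C is the standard way to start an infection together, and its weakness is that gene expression still begins at widely different times. Much of that variation seems to arise in the nucleus. If I were harvesting RNA and treating each well as one stage, I would consider 39°C and a multiplicity around 20.

Here, though, I'm counting plaques from virus that escaped an acid rinse. That outcome is settled when the virion enters. Whether its genes turn on an hour early or late, it gives one plaque three days on. Nuclear delays never enter my time axis, so the existing protocol is right. A high multiplicity would make plaques uncountable, and extra heat might change the entry rate I'm after.

I'll proceed as follows.

1. I'll chill confluent monolayers of both sublines, using a separate plate for each time and triplicate wells.
2. I'll add about 150 PFU per well, let it attach for an hour at 4°C with occasional rocking, and remove unbound virus with cold PBS.
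3. I'll add 37°C medium and start the timer, checking in a spare well that warming is prompt.
4. At 0, 5, 10, 20, 30, 45 and 60 minutes, I'll apply pH 3 citrate buffer for one minute and wash with medium. The zero wells get acid before any warming, and parallel controls get PBS in place of acid.
5. I'll overlay with methylcellulose, incubate at 37°C for three days, then fix, stain and count.
6. For each subline, I'll divide acid-treated counts by its own PBS counts and interpolate the time at which that fraction reaches one half.

The zero wells should be almost empty if the acid is working. I'll repeat the assay on separate days and report both half-times with their uncertainty.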